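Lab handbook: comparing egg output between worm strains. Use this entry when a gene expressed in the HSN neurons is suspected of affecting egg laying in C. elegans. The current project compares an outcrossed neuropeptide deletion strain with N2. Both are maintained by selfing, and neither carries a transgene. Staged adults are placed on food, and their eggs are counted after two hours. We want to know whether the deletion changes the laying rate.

1. Check the genotypes. Two copies of the optogenetic transgene wzIs30 can disrupt HSN development, possibly more in a mutant than in its control, so experiments using it call for heterozygous cross progeny. These strains have no transgene, so that problem cannot arise.
2. Pick late L4 animals directly from the selfing stocks, because no cross is needed.
3. Age and assay both strains side by side, because age, food and temperature affect laying.
4. Compare eggs per animal as usual, and report any difference as an effect of the deletion on laying rate.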